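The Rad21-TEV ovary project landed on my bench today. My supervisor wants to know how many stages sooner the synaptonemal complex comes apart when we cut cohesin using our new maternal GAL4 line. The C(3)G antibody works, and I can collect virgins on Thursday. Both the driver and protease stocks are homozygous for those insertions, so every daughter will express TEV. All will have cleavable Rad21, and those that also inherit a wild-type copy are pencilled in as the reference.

This cross leaves me no daughter whose cohesin escapes cutting. Although one Rad21 copy normally suffices, losing subunits after they are installed can give around half the full phenotype, which would shrink my answer.

I will use a parent heterozygous for the protease instead. For each Rad21 genotype, I will measure the advance against protease-free sisters, and I will list the induced daughters with a wild-type copy under partial loss. Not every lab finds this effect, so I will check its size against their own uncut sisters.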